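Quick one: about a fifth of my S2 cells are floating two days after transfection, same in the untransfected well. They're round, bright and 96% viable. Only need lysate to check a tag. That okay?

Yes, that's fine. S2 cells are only semi-adherent, so round, bright floaters at 96% viability are normal, and the matching untransfected well shows the transfection isn't responsible.

Keep the floaters, since they can express your construct too. Pipette the attached cells off into their medium, spin everything at about 500 g for 5 minutes, wash once in cold PBS, and lyse with protease inhibitors (100 to 200 µL for a six-well well). Run the untransfected lysate alongside to spot background bands.

Two days is usually enough with a constitutive promoter. If yours is metallothionein, induce overnight with about 500 µM copper sulfate before harvesting.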